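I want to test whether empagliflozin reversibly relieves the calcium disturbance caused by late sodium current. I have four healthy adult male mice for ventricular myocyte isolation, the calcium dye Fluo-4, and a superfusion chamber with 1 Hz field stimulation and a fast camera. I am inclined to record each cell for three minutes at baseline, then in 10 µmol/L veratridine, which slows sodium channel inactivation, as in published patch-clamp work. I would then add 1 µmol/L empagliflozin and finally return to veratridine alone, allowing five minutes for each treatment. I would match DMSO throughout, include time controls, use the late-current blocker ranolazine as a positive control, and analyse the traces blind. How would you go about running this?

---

Veratridine holds sodium channels open, and its consequences depend on the preparation. In whole-cell patch clamp, voltage is imposed and the pipette buffers internal sodium. An intact myocyte has neither protection. Pacing opens channels sixty times a minute, favouring further binding, while prolonged depolarisation admits still more sodium. Mouse myocytes already have high internal sodium, so a further rise weakens calcium removal by sodium-calcium exchange and can reverse it. Fifteen minutes at 10 µmol/L therefore risks calcium waves, loss of capture and irreversible hypercontracture. Partial block by empagliflozin could not rescue such cells, and ranolazine might also fail. The controls would reveal this, but only after consuming scarce preparations.

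Bleaching or dye loss could imitate relief by shrinking the Fluo-4 signal. However, both progress in one direction, whereas a reversible effect requires the disturbance to return on washout. The time controls cover that drift, and matched DMSO covers the solvent.

Empagliflozin might also lower sodium through another route, such as sodium-hydrogen exchange. That would limit a claim of direct channel block, but the question here is whether it relieves the calcium disturbance, which this sequence can answer. Four mice give limited precision because cells from one heart are related, although using each cell as its own control should expose a large effect that is consistent across hearts.

The veratridine concentration is the one risk likely to spoil the experiment, though the tolerable dose cannot be predicted closely. Use part of the first isolation to titrate upwards from about 10 nmol/L in separate cells paced at 1 Hz, choosing the lowest concentration that gives a clear, stable disturbance for the full fifteen minutes while cells remain rod-shaped and follow stimulation. It may well lie far below 10 µmol/L. Then fix that concentration and run the baseline, veratridine, empagliflozin and washout sequence with the planned controls and blinding, analysing cells as nested within mice.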